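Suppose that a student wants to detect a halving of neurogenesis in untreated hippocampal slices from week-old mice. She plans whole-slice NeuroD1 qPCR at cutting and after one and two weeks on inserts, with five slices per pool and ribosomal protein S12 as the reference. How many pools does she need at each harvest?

A power calculation assumes that the signal moves with the process, and here that assumption is imported from the living animal. When a proxy comes uncoupled in a new setting, replication only gives a more precise estimate of the wrong quantity.

Her proxy is NeuroD1, and she risks a confident finding of no change. Its bulk mRNA can remain near the starting level for two weeks in culture while granule cell production falls about 90%, possibly because maturing cells never silence it.

No number of pools repairs this, so she should first change targets to DCX and Hes5. Both fall to roughly half by day 3 and to 20–30% later, which calls for extra harvests on days 1 and 3. She can pilot three to five pools per harvest and size the experiment from their ΔCt scatter. To claim that production itself has halved, she needs BrdU/Prox1 counts, because even these transcripts understate the loss.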